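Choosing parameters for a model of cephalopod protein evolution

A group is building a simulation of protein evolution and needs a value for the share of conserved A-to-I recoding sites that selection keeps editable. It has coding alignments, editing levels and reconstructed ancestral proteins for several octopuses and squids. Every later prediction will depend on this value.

An edit that restores an ancestral amino acid shows only that G was once tolerated. Useful editing also requires both variants to be tolerated, so discarding restorative sites as compensatory would distort the parameter.

Keep every site and suppose that each simply prefers A or G. For each ancestor-to-descendant path, infer ancestral editing without that descendant. Count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). If weak sites prefer A and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A.

At least NA × RN + (N − NA) × RS substitutions to G should follow, where RN and RS are background nonsynonymous and synonymous A-to-G rates. If the observed count falls significantly below simulated totals, remove a never-substituting share of N until the simulated median matches. That share is the parameter.

Laboratories disagree on whether coleoids show a deficit, so vary species sampling and the ancestral editing rule separately, and carry the resulting range into the model.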